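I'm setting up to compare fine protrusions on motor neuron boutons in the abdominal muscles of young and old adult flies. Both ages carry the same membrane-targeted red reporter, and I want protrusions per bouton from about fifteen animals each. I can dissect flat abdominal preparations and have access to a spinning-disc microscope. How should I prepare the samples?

Your measurement depends on the narrowest parts of the cell reaching the microscope intact. Chemical preservation can lose such parts while leaving the overall form convincing, probably because thin membrane is insufficiently stabilised. If your protrusions went and their boutons stayed, you would undercount and could overlook an age difference.

I only suspect this for motor terminals. It is established for s-LNv clock neurons, whose plentiful bouton filopodia vanish on fixation and should be counted in freshly dissected brains. Start with unfixed preparations too. Open one abdomen at a time in saline and image native fluorescence immediately. Take repeated pilot stacks to learn when beading or swelling begins, and work within that limit. Match temperature as well as reporter, since both may shape remodelling. Adopt a fixative only if counts from the same terminals, before and after treatment, show good retention at both ages.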